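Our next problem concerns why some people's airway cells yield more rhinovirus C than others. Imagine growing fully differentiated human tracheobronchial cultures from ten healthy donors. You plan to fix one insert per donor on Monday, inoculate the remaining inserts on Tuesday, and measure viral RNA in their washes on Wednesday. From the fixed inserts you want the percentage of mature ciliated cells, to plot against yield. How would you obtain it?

Most of you would stain acetylated α-tubulin and count apical tufts, and that is right.

Remember where tuft counting gets into trouble. In infected airway cultures, rhinovirus C replicates mainly in cells positive for the lineage marker FOXJ1, and only some of them have tufts. That finding rests on images alone, without counts, and differs between labs, so someone typing infected cells would use FOXJ1 and check it against tufts in their own cultures.

Now look at the calendar. Your imaging inserts are fixed on Monday, and the virus arrives on Tuesday. Infection cannot have rearranged their tubulin. And if bare cells are simply immature, they don't belong in a count of mature ciliated cells anyway. Under either explanation, a tuft marks exactly the cell you want.

So stain Monday's inserts for acetylated α-tubulin and nuclei, and collect confocal stacks. Divide the number of tufted cells by the total number of cells, multiply by 100, and plot each donor's percentage against Wednesday's viral RNA.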